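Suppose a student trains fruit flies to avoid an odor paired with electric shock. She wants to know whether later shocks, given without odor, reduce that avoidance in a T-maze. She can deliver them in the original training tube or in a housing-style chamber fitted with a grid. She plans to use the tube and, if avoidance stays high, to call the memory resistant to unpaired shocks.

**Why would that conclusion be premature?** In hungry Canton-S flies with sucrose memories, sucrose alone lessens or removes approach in odor-free agar vials, but not in maze tubes. Should shock memories also depend on setting, she could miss an effect.

**Must the housing chamber work, then?** No, the sucrose finding does not establish what shock does.

**What should she run?** She should compare shock with mock handling in both containers, without odors, and confirm that controls still avoid the trained odor. She should then use whichever setting lowers avoidance, or restrict a negative conclusion to those two.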